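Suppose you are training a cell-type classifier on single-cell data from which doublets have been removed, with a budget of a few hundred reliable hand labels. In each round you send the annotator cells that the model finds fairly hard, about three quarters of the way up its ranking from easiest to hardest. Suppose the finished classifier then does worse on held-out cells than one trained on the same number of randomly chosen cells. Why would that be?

This is the expected result of that selection rule. With 100 to 500 reliable labels on cleaned single-cell RNA, single-nucleus RNA or mass cytometry data, picking at the 75th percentile of prediction entropy consistently loses to random sampling. So does picking at the 25th percentile of maximum probability.

The reason has not been tested. The narrow band may miss rare types and difficult boundaries while also giving up broad coverage, or it may keep returning nearly identical cells.

The fix is to move selection to the very top of the ranking:

1. Keep doublet removal as a separate first step.
2. Label 20 starting cells, cycling through the expected types and taking the remaining cell with the highest mean expression of each type's markers.
3. Fit a random forest on the first 20 principal components.
4. Label the 10 cells with the highest entropy, skipping any independently confirmed as doublets or debris.

This procedure, marker-based start included, consistently beats random sampling. Retrain and repeat step 4 until the budget is spent.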